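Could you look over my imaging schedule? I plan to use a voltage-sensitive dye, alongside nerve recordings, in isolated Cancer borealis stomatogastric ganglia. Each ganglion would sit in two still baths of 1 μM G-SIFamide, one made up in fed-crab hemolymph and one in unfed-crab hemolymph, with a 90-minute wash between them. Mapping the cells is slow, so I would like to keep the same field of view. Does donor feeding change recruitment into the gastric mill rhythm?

Image only one hemolymph-plus-peptide bath per ganglion. That first incubation largely prevents G-SIFamide from eliciting the gastric mill rhythm again, despite washing, so your second movie would confuse carryover with donor feeding. The peptide will still accelerate the pyloric rhythm, which therefore cannot demonstrate recovery.

Use the nerve recordings to identify the gastric mill rhythm by long inferior cardiac bursts, pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity. Accept the extra mapping, randomize each ganglion to fed or unfed hemolymph, and compare recruitment between ganglia.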